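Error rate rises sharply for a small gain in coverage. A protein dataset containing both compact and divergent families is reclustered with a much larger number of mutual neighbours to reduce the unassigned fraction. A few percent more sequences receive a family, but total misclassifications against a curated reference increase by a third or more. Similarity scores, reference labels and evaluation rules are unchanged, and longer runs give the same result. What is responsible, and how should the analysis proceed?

The likeliest cause is that the larger neighbourhood has blurred or merged families that were previously resolved correctly. Once K exceeds the size of a small family, its members start listing outsiders as neighbours, and some of those links become mutual. A setting generous enough to gather divergent families can therefore fuse compact ones. With majority labelling, one merger can misclassify an entire small family, so most extra errors can come from previously assigned sequences even when the newcomers are largely correct.

The split depends on the algorithm and data, so measure it from the existing results. Classify each sequence as correct, wrong or unassigned in each run and count the transitions. The net error change is the change among sequences placed in both runs, plus errors among newcomers, minus former errors among sequences that dropped out. Many changes from correct to wrong, concentrated in a few enlarged clusters, confirm merging. If the errors instead come mainly from previously unassigned sequences, the new links are too weak, and a minimum score and alignment coverage are needed. If mergers depend on a handful of proteins, inspect those for shared domains, repeats or biased composition, and split or mask them.

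For the merging problem, let K vary across the dataset. Freeze the stable clusters from the original run, checking them first because freezing also preserves mistakes. Represent each by its most central member and cluster these with the unassigned sequences, increasing K in steps, for example by doubling it. At each step, accept and freeze new families formed from unassigned sequences and additions to a single existing family, but reject mergers of established clusters unless profile comparison supports them. Record the K at which each sequence joined, since this is a useful guide to confidence.

Choose the stopping point from the accuracy of the additions at each step, using a target set beforehand, such as 95%, and confirm it on reference families withheld from tuning. Comparing methods at equal coverage keeps the evaluation fair.

If this recovers too little, keep the original clustering and search the remainder against a profile HMM for each family. An E-value below 1e-5, about 70% coverage and a clear lead over the next family are sensible starting criteria. Ambiguous sequences are best left unassigned.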